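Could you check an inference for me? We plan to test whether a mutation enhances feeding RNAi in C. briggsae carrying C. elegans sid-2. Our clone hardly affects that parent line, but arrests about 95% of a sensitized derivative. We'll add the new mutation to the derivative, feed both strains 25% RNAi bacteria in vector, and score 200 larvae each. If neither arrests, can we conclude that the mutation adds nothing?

Your inference assumes that a nearly complete response has plenty of dose in reserve. But when individuals are scored as affected or unaffected, the percentage tells you how many passed a threshold and little about how far. If most barely passed, a modest dilution puts almost all of them below it.

Your clone's poor showing in the parent suggests such a slim margin. At quarter strength, both strains could escape arrest despite a real difference in sensitivity, so two zeros would be uninformative.

In C. elegans lin-35 mutants, replacing a third of a cel-1 culture with vector can take arrest from nearly complete to around 5%, probably for this reason. Support is limited even there, and for C. briggsae it's only a suspicion. Check by feeding your sensitized strain density-matched mixtures at 100%, 85%, 75%, 67% and 50%, going lower only if arrest stays high. Choose the strongest that gives about 5–20%, and compare the double with both singles on one batch of those plates.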